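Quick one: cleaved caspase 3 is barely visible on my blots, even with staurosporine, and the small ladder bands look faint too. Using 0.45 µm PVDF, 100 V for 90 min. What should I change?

You're probably driving the 17 and 19 kDa fragments through the membrane, given the faint small ladder bands. I'd make these changes, with the first two mattering most:

1. Switch to 0.2 µm PVDF, wetted in methanol.
2. Transfer cold at 100 V for 40 to 45 minutes in Tris-glycine with 20% methanol and no SDS.
3. Run 30 to 50 µg of protein on a 15% or 4 to 20% gel, keeping the dye front on.
4. Collect floating cells along with attached ones, since they hold much of the cleaved caspase. Staurosporine at 1 µM for 3 to 6 hours suits most lines, though MCF-7 lacks caspase 3.
5. Use a cleavage-specific antibody overnight at 4°C, typically at 1:1,000.

On the next run, put a second membrane behind the first and stain both with Ponceau. Small proteins on the second mean you should shorten the transfer further.

If small proteins are retained but the signal stays weak, probe for PARP. Strong PARP cleavage points to detection, so try fresh caspase antibody and a more sensitive substrate. Little cleavage means you need a longer staurosporine treatment.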